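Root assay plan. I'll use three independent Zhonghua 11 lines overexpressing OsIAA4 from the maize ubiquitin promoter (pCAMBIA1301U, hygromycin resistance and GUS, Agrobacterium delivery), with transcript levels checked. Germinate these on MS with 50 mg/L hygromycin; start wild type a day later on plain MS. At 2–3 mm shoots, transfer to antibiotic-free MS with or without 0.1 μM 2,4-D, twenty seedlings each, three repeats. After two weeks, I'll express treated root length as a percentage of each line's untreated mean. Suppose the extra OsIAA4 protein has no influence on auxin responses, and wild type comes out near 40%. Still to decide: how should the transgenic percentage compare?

Let's start with what we're dividing. Each line's treated root length goes over its own untreated mean, so anything that shortens both groups by the same proportion cancels. With OsIAA4 assumed to do nothing, we need something else that specifically changes the response to 2,4-D.

Could the vector or transformation do that? Hygromycin phosphotransferase modifies the antibiotic, and GUS cleaves glucuronides, so neither offers a plausible way to inactivate 2,4-D or alter its perception. An insertion or a tissue-culture mutation could hit an auxin gene, but that would be an occasional accident in one line. We would need similar accidents in three independent lines to get a consistent shift, which is very unlikely.

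Next we have the unequal start, since only the transgenics meet hygromycin, and they germinate a day earlier. Resistant seedlings may be slowed a little, but we match them by shoot stage and then give them two weeks without antibiotic. Nearly all the measured root grows after transfer, and any lingering setback affects both groups. Suppose, as a rough illustration, that untreated roots reach 100 mm and treated roots 40 mm. A 20% setback gives us 80 and 32 mm, which is still 40%.

If the lines are segregating, we might also transfer some sensitive seedlings before selection is obvious. Even if a quarter stalled at 5 mm in both groups, our illustration would only move to about 41%. They would mostly add scatter, and GUS staining can identify them.

So we should expect the transgenic lines to come out near 40% as well, indistinguishable from wild type apart from ordinary variation. Their absolute root lengths may differ somewhat, but neither the markers nor the selection step should create apparent auxin resistance in this design.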